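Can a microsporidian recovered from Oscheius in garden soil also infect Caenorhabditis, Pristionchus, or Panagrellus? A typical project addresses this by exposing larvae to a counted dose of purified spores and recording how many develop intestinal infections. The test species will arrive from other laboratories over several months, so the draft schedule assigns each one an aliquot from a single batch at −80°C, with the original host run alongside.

Spores stored at −80°C can stop infecting a marginal host while continuing to infect a permissive one. Success in the original host therefore leaves every negative in doubt. Keep the parasite in live culture and purify it afresh as each group of species becomes ready. Count and plate the spores that day, unfrozen, at equal doses, repeating the permissive and spore-free controls. Only then report that no infection was detected. Support for this precaution is limited, and you can test its importance by assaying one preparation on a weakly susceptible host both fresh and after storage.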